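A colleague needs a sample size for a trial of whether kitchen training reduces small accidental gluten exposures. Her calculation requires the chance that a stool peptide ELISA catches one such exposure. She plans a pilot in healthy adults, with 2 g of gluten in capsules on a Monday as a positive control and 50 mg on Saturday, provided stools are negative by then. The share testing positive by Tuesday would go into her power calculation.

Most of us would start as she does, taking a negative stool as the all-clear. But a minority of healthy adults are positive about a week after 2 g, occasionally following several negative days, and at concentrations that pass for a fresh 50 mg. Her collection falls just then. Crediting those stools to Saturday would flatter the assay and could leave the main trial too small.

She should date each positive from both capsule days. The working window for 2 g, half a day to eight days, ends on the second Tuesday. It covers the entire window for 50 mg, which is half a day to three days. Every apparent detection would thus be "indeterminate, possible carryover". Counting those cases as hits and then as misses would give a range reaching down to zero, which cannot support a sample size.

I recommend revising the pilot before recruitment. She should give the 50 mg first, after a long, verified gluten-free period and with meals supplied, and finish those collections before giving the positive control. The trial should be sized on the rate from that first dose.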